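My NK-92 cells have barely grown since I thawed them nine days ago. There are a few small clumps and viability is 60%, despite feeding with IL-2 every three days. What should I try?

I'd concentrate the cells and give them fresh IL-2 today. NK-92 cells recover slowly, but 60% viability at day nine needs action. The clumps are encouraging, since that's where the healthy cells usually are.

These are the likely causes, in order:

- They may be too sparse after repeated feeding. Spin at about 150 g for five minutes and reseed at 300,000 to 400,000 live cells/ml, using a 24-well plate or upright T25 if necessary.
- The IL-2 may be weak or running out. Add a new aliquot at 200 IU/ml every two days, going up to 500 during recovery. Add it at each feed, since it loses activity in stored medium.
- The medium may be missing something. The standard is alpha-MEM without nucleosides, with 12.5% horse serum, 12.5% FBS, 2 mM glutamine, 0.2 mM inositol, 0.02 mM folic acid and 0.1 mM 2-mercaptoethanol. If yours matches, try another horse serum lot in a parallel well.

Feed by letting the clumps settle and replacing half the medium. Disperse only the sample you count, since counting just the loose cells underestimates viability.

You should see bigger, brighter clumps within four or five days. Test for mycoplasma meanwhile, and discard them if positive. If live numbers haven't risen in a week, thaw another vial, ideally from a different freeze, into these conditions.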